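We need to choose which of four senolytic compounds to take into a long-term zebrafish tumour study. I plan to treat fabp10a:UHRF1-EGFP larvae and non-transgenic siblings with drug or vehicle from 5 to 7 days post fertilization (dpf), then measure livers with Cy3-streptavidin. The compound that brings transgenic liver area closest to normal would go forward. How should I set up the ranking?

Your 7 dpf endpoint is an age at which UHRF1-EGFP livers can be present, green and yet unstained by streptavidin, even as siblings stain normally. The reagent binds endogenous biotin, and the leading explanation is that these hepatocytes lose specialised functions, biotin enrichment among them. A Cy3 ranking could therefore reward a drug for restoring staining and overlook one that restores size. Plan to trace all transgenics by EGFP and siblings by Cy3.

First, collect both genotypes at 5 dpf, when the labels give comparable transgenic areas, and every arm at 7 dpf. Fix overnight in 4% paraformaldehyde at 4°C. Wash in 0.1% PBST, step into 100% methanol and leave overnight at 4°C.

Next, rehydrate and block for 90 minutes at room temperature in 3% BSA in 0.1 M NaCl/PBST. Stain the groups together in 1:500 Cy3-streptavidin in 0.1% PBST, overnight at 4°C in darkness, and wash three times.

Then image each left lobe in green, red and differential interference contrast. Count unstained livers in every arm and retain those larvae, since exclusions could cost you all your transgenics. Compare each label's area with the anatomical outline, because the fabp10a reporter could itself leave out altered tissue and overstate the deficit.

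Let that comparison set the measurement. If EGFP follows the anatomy across transgenic arms, use it for all of them, which keeps your drug-versus-vehicle comparisons on one label. If Cy3 covers the whole liver in every arm, it is also acceptable throughout. If neither follows the anatomy, use anatomical areas for every larva.

Finally, calculate each compound's effect as mean treated transgenic area minus mean vehicle transgenic area, and report each group's label. Use treated siblings to spot general effects on growth. Advance the compound that most convincingly closes the gap to vehicle siblings on the checked measurement.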